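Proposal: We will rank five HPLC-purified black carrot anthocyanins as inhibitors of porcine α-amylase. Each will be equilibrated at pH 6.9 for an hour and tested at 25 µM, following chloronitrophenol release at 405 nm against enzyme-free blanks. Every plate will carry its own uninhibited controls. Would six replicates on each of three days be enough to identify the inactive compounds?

Review: Daily variation in enzyme activity is the usual concern, but your controls on each plate cover it.

My concern is that the product is detected in different surroundings in test and control wells. If those surroundings change its signal, every replicate inherits the error, and blanks containing no product miss it. Here, co-purified compounds may enhance chloronitrophenol's absorbance, although that explanation is unproven. More wells could simply make you more confident that a real inhibitor is inactive.

Even purified black carrot anthocyanins can inflate apparent rates enough to erase the expected 10–25% inhibition. This may not hold in every lab, as findings differ, so check your null results by calorimetry before fixing the replicate number. Inject enzyme once, to about 5 nM, into 1 mM substrate at 37 °C, with 0, 25 or 100 µM anthocyanin. Look for lower initial power and a longer reaction with similar total heat. If only calorimetry shows inhibition at 25 µM, spend your replicates there.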